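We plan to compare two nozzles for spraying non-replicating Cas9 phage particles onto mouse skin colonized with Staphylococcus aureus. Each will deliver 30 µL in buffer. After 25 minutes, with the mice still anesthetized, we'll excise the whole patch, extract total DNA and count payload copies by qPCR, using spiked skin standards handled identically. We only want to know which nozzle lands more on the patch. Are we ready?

A small watery dose on bare skin would concern me in an efficacy test. It dries within about 15 minutes, and killing can then be undetectable, probably because bacteria need to remain hydrated to produce Cas9. That is why such tests call for hydrogel.

Your spray will very likely dry too, but for stalled expression to mislead you, the readout has to depend on expression. You are counting DNA from the entire patch. A copy registers whether it sits in a capsid, an active cell or an idle one, so the nozzles will rank the same either way.

Go ahead in buffer. Load both nozzles from one stock, assign mice at random, and compare copies per patch.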